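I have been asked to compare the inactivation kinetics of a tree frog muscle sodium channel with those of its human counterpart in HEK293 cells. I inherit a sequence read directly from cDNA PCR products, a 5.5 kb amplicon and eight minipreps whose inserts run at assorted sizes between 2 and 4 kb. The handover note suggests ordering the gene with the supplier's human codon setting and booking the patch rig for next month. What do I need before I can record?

Assorted short inserts arise when a gene rearranges in E. coli and the damaged plasmids take over. Standard optimization aims at expression, so the purchased gene could rearrange too, leaving me no kinetics to measure.

I will instead replace each codon with its most different synonym, confirm that the protein is unchanged, and order that sequence with automatic optimization off. Maximal divergence has worked for poison frog NaV1.4, but the evidence is narrow. I will therefore regrow the plasmid and fully sequence the transfection preparation before booking the rig.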